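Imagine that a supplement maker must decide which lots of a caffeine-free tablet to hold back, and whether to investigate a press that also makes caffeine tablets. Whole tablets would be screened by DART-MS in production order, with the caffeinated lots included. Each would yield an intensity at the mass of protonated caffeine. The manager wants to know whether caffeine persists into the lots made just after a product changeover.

Begin with what contributes to a reading:

Observed signal = signal from this tablet + background + carryover from earlier tablets.

The decision about the press depends on the first term alone. However, a bare tablet in the hot gas can crack and leave carryover about as large as its own signal. A clean tablet measured after a caffeinated one could then look positive. Since measurement order follows production order, a dirty instrument would imitate a dirty press.

Subtracting a blank taken at the start cannot solve this, because the third term arises later. Tablet material must be kept out of the interface while its analytes still get through. A closed filter-paper cone prevents visible contamination and heat damage while leaving tablet ions detectable, probably by retaining particles and distributing heat.

Accordingly, fold a 7 cm disc of 80 g/m² filter paper in half twice. Seat one whole tablet in the tip and clamp the cone shut. The sample must still meet the gas, so set the tip on the gas axis, using a holder with a height stop. With a 3 cm source-to-inlet gap, acquire in positive mode for 30 seconds using helium at 3 L/min and 300 °C, and a 350 V grid. Stay within 400 °C and one minute to avoid damaging paper or tablet.

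The unwanted terms can now be checked. An empty cone before the tablet gives the background, and another afterwards reveals any carryover. Inspect the tablet and interface too. If there is carryover, residue or scorching, clean up and try less heat or sample before relying on that reading.

Enclosure costs most ions some signal-to-noise, up to roughly two-thirds, so a missing peak does not exclude traces. Send changeover lots with no peak for a more sensitive assay before release. Where a supposedly caffeine-free tablet shows the peak between clean blanks, hold its lot and investigate the press.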